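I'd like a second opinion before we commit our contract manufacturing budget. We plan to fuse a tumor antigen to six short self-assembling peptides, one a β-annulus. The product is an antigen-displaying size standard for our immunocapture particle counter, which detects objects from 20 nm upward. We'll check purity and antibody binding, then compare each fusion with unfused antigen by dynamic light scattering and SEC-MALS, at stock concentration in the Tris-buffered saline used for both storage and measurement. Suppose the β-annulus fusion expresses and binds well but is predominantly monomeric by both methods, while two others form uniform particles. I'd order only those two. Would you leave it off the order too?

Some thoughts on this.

The decision turns on whether a monomeric result could misrepresent how the β-annulus fusion would behave as a product. Assembly of such peptides depends on concentration, so a dilute test could miss a capable assembler. Here, though, the comparison is made at stock concentration, and dilution for counting should only favor dissociation. SEC-MALS dilutes the sample and can break up or retain fragile particles, but dynamic light scattering involves no column and is strongly weighted toward large objects. Agreement between them makes a column artifact unlikely.

The buffer might suit the other peptides better, and a different pH, salt level or linker might rescue this one. That would matter when ranking the peptides by their intrinsic ability to assemble. However, Tris-buffered saline is the actual storage and measurement medium, so failure in it is the relevant result.

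The counter could also register rare assemblies, or clusters formed on the capture surface, while missing the monomers. A mostly monomeric preparation might therefore give some counts. Those would not make it a good standard, since their size would lack independent confirmation and the excess free fusion would compete for capture antibody. Good expression and binding show that the antigen is available, but say nothing about particle formation.

The remaining gap concerns the two successful fusions, which are characterized at stock concentration but will probably be used more dilute. One run on the counter at working dilution, before signing, would confirm that they stay intact and comfortably above 20 nm.

Yes, leave the β-annulus fusion off and order the two that form uniform particles. Confidence in that exclusion is high, because it would have failed under the conditions the product must meet.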